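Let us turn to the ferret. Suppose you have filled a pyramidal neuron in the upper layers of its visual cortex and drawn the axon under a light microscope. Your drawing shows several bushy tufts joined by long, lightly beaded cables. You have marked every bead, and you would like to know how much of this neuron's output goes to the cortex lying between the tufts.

Most of you would start by calling each bead a synapse. But a bead can be just mitochondria, with no vesicles. In the corresponding cells of cat primary visual cortex, only about half the beads on the cables make synapses, whereas almost all those in tufts do. So keep two tallies, and multiply each by its own synaptic fraction: in the cat, about 0.55 for cables and 1 for tufts. Those values are thinly supported and may not transfer. For your ferret, measure both by following beads through serial electron micrographs, keeping nonsynaptic beads in the denominator.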